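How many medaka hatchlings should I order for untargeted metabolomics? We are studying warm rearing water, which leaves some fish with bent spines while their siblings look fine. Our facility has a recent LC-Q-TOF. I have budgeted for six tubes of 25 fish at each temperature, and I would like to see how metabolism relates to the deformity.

You may need far fewer. With similarly tiny zebrafish larvae, a single animal can match ten for filtered feature count. Combining fish would also average the bent and straight profiles you want to distinguish.

Experience differs among labs, and medaka need their own check. Extract one, two and ten hatchlings, using 500 µL of 80% isopropanol per tube, and count the features surviving quality filters. Unless singles clearly lose coverage or compounds you need, run 8–12 separate fish per temperature, recording each spine before freezing. Combine spare controls only for your technical reference.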